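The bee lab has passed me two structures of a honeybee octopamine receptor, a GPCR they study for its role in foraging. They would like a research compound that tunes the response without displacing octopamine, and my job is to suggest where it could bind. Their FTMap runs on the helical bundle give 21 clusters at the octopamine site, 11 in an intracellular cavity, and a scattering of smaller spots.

I should not hold that cavity to the 16 clusters expected of soluble proteins. Inside GPCRs, much weaker hot spots can bind potent modulators, probably partly because other sites soak up probes. I will add FTSite and keep whatever either program places in its top three in either structure, flagging orthosteric and lipid sites. Before discarding anything, I will sum same-cavity spots within about 5 Å and rerank, though that step is lightly supported. This yields only candidates, and I will check it on related receptors with known modulators.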